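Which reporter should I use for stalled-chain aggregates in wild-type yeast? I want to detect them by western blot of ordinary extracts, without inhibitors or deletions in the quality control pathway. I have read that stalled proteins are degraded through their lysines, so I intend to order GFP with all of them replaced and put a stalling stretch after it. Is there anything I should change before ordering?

Change the carrier. Removing lysines permits CAT tailing despite Ltn1, but GFP accumulates poorly without them, and you could see tailed chains with no detectable aggregate. The Protein A ZZ domain tolerates the substitutions. Order it HA-tagged, with all lysines changed to arginine, followed by a hammerhead ribozyme and in-frame GFP with no intervening stop. Keep that stall, because nobody has established how much each element contributes. First verify that stop-codon controls with and without lysines are similarly abundant, then look for a slow smear far above the tailed chains.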